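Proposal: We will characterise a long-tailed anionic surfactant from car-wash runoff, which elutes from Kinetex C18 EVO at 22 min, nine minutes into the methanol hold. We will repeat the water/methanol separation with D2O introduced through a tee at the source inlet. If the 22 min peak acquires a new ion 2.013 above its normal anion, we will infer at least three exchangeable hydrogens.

Review: This pairs peaks by time across two solvent conditions, in an isocratic region, where retention can be far less stable than on a gradient. Indeed, long-tailed surfactants can elute up to about 10 min earlier when separated in D2O/MeOD. The reason is unknown, but the effect requires deuterated solvent to pass through the column. Here it joins the flow after separation, so the column sees identical eluents in both runs.

The inference is sound. An anion gains (n−1) × 1.00628 on full exchange, so two increments indicate three hydrogens, and “at least” properly allows for incomplete exchange. Keep the usual narrow window at 22 min, and pair the peaks by retention and accurate mass as proposed.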